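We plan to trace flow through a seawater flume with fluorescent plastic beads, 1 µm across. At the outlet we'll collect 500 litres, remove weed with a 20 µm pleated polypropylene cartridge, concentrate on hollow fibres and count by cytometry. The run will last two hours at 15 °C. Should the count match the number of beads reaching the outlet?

I wouldn't assume so. You have a step meant to remove one thing, and are relying on it to spare another. Separations are often less selective than intended, and whatever leaves with the waste lowers the total. Chemists meet this when they wash fat from magnetic particles with acetone: the pollutants they had captured from milk can come off too, probably because the binding is partly hydrophobic.

Your cartridge is that wash, and the beads are the pollutants. Fibrous media can hold particles well below their rating, so I suspect that your count will be low, and that you would blame retention in the flume.

Synechococcus cells of the same size are recovered at only about 55–65% with 20 µm polymer cartridges, pleated or not, probably for this reason. With 35 µm pleated polypropylene, recovery exceeds 90%, matching a 5 µm track-etched membrane. Beads have different surfaces, so don't borrow those figures as corrections. Start at 35 µm, and pump a known number of beads through the full rig at working flow, in replicate, with the membrane as reference. A suitable cartridge should return nearly as many as the membrane does. If it doesn't, go coarser, and repeat with 500 litres of flume water.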